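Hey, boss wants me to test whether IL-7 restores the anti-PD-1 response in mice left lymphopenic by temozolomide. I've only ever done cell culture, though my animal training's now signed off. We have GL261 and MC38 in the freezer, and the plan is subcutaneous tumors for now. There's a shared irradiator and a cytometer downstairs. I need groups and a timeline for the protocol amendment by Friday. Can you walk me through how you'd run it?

I'd use MC38 in 8 to 10 week old C57BL/6 mice, since it grows reliably and responds partially to anti-PD-1. Save GL261 for glioma relevance later.

Include a pilot, five mice per arm, comparing vehicle with temozolomide at 25 and 50 mg/kg intraperitoneally for five days. Count blood T cells weekly for three weeks with counting beads, since percentages hide lymphopenia. Then confirm that your dose blunts anti-PD-1, or there's nothing to restore. Just-palpable MC38 can respond even with few T cells, and larger tumors' responses vary between labs, so pilot anti-PD-1 versus isotype at 50, 100 and 200 mm³, with and without temozolomide.

If no size separates them, chemoradiotherapy may, probably by making T cell expansion limiting. List it as a fallback to pilot, since it may not work after temozolomide: thigh tumors at 100 to 150 mm³, with all arms getting 12 Gy locally (body shielded) plus 4 mg/kg intraperitoneal cisplatin two days before antibody.

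For the main study, use eight groups: control, anti-PD-1, IL-7 and both, each with and without temozolomide, with matching vehicles and isotype. Budget ten per group plus 15% spare, refining from pilot variability.

Give temozolomide on days -7 to -3, so it can't directly treat the tumor. Implant 500,000 cells on day 0 and randomize at your piloted size, while T cells are still low. Assuming that's day 7, give anti-PD-1 (200 µg intraperitoneally) on days 7, 10 and 13, and recombinant IL-7 (5 to 10 µg subcutaneously) daily on days 7 to 20. Bleed on days -1, 6, 14 and 21.

Measure tumors and weight three times weekly, blinded, until day 60 or humane endpoints, typically 1,500 mm³, ulceration or 20% weight loss. Your primary comparison is anti-PD-1 with versus without IL-7 after temozolomide. List temozolomide and cisplatin as hazards, and have someone experienced supervise your first injections.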